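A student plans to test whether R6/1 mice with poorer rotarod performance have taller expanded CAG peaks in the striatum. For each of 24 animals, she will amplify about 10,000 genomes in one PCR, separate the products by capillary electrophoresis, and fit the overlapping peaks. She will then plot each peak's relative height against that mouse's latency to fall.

A hasty plot would treat every difference in peak height as a difference between mice, when some of it belongs to the reactions.

Question 1. Why are 10,000 genomes no assurance of a repeatable height?

Answer. Even at that input, replicate PCRs from R6/1 striatum give local peaks that differ somewhat in height and position. This may reflect amplification of only a small subset of the templates. The peaks remain regularly spaced, so any one trace looks convincing. Yet the scatter can reorder similar mice and weaken a true correlation, and one reaction per animal gives her no way to see it.

Question 2. What should she do before processing all 24 animals?

Answer. She should set up six to eight independent PCRs from one expanded striatal extract, using her intended input and identical sizing and fitting. For each peak, she counts the reactions that contain it and calculates the standard deviations of height and position. She then compares these with the differences between mice that her correlation must resolve. Recurring peaks with much smaller scatter justify single reactions and a few spot checks.

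Question 3. What if the scatter is too close to those differences?

Answer. Replicating every mouse is worth trying, though how much it helps will have to be judged from her data. She would begin with at least three to five PCRs each, separately run and fitted, or (s/d)² if that is greater. Here s is the standard deviation from her check and d is the standard error she needs. If s were 2.5 times d, the formula would give 6.25, so she would run seven. After matching peaks, she reports mean heights and positions, standard deviations and detection counts, and flags unreliable peaks.

She could instead report only the group's mean expansion, but that would abandon her question about individuals. She should therefore run the check first and reserve enough DNA to replicate all 24 mice.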